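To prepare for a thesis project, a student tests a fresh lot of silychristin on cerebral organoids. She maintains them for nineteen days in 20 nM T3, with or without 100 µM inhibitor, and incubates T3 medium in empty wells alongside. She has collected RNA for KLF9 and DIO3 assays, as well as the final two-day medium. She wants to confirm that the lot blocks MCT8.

Must the transcripts fall if the lot works? No. Prolonged silychristin with T3 can elevate them beyond T3 alone, as deiodinase inhibition does, so their direction cannot establish blockade.

What should decide the matter? She should calculate T3 depletion, 1 − (T3 with organoids / T3 in empty wells). A clear reduction relative to T3 alone, without tissue loss, supports inhibition.

How can she distinguish the mechanisms? She should measure 3,3′-T2 and 3′-T1. With depletion reduced, an unchanged T2 / (T2 + T1) suggests restricted transport, whereas a much higher value suggests impaired deiodination. Neither pattern is proof.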